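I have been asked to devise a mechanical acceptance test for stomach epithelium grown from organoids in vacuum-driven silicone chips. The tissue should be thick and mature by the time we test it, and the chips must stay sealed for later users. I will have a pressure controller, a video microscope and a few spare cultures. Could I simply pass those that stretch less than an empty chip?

That rule could reject good cultures. Mature intestinal epithelium can leave static stretch indistinguishable from an empty chip's while prolonging recoil by roughly half. I expect stomach tissue may behave similarly, so I'll release the vacuum abruptly, film the membrane pores, and take τc = −1/slope of ln(strain) against time.

Not every lab gets the same result, so I'll compare my spares before and after a sham flush, then after trypsin removal, with pneumatics unchanged. If only removal shortens τc beyond scatter, I'll validate it against permeability before setting a pass mark.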